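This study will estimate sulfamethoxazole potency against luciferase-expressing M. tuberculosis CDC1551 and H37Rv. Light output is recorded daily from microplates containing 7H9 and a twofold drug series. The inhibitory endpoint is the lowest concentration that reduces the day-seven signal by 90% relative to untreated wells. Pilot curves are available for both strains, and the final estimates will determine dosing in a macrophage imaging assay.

Each strain's endpoint will be measured in three media: B12-free broth, broth with B12, and broth with B12 and 1 mM L-methionine. Light-protected cyanocobalamin will start at 1 µM and be raised until the endpoint levels off. Drug concentrations will span about 0.03–64 µg/mL.

The pilot curves cannot set doses alone, because intracellular bacteria probably receive B12 that 7H9 does not contain. CDC1551 lacks functional MetH, so repression of MetE by B12 removes its remaining means of recycling methylfolate and greatly increases sulfonamide potency, whatever the readout. H37Rv will serve as the MetH-intact comparator.

Signals will be normalized to untreated wells of the same strain and medium. B12 alone can stall CDC1551, so conditions without control growth will be reported as uninterpretable. The primary statistic will be the endpoint without B12 divided by that with B12. A shift retained with methionine will count against simple starvation.

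Folate trapping is inferred in this species, and evidence covers few strains. We will therefore verify predictions for both strains by colony counts from treated and untreated macrophages, kept in 10% fetal bovine serum, at 0 and 72 hours.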